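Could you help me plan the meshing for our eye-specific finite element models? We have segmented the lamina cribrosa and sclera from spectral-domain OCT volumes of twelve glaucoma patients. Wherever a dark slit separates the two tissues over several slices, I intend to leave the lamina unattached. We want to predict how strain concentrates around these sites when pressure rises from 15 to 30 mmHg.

Verify the slits before meshing, because detaching an intact insertion would manufacture the strain pattern you hope to study. Birefringence in the sclera can shift light into a polarization your scanner does not detect. The resulting slit can run through many slices, so continuity is no safeguard.

1. Bring those patients back for dense scans on a polarization-diversity instrument with equal reference power in both channels.
2. Combine the complex signals as |E1 + E2|² and recover the slit you segmented. This establishes that you have the right location.
3. Display that slice as |E1|² + |E2|², which is independent of polarization. If tissue appears, mesh it as attached. If the slit remains and no shadow explains it, detachment is reasonable. Compare both en face views too.

Should no such instrument be available, solve each affected model both attached and detached. Identify your scanner and report suspected disinsertion for which birefringence artifact could not be excluded. How often this happens is poorly known, so check whether your conclusion holds under both geometries.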